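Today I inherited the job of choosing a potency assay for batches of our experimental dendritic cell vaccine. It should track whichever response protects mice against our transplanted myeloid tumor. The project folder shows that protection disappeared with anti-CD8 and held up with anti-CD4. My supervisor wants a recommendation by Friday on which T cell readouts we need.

Most people would choose a CD8 readout alone. But if this tumor carries CD4, the antibody might have restrained it directly, concealing lost protection. My assay would then ignore a response we need.

I will first test the challenge cells, both cultured and recovered from untreated mice, for binding of the depleting clone. Negative staining supports the usual reading. Positive staining means comparing transfers of negatively selected immune T cells, with and without CD4 cells, into naive mice challenged without antibody. Meanwhile, the CD4 contribution is undetermined, and both readouts stay.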